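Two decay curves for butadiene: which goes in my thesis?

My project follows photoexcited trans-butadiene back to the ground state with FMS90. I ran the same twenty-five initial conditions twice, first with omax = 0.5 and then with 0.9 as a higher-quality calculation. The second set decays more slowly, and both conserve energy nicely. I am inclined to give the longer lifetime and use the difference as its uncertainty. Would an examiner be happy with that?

Give the lifetime from 0.5, subject to the checks below, and do not use the gap as an uncertainty. The slower curve is probably missing spawns.

You are thinking of omax as a ceiling on redundancy. It is one: a child, once back-propagated to the moment spawning mode began, must have absolute overlap below omax with every existing function. But it is also a floor, because at the spawning point the child's absolute overlap with its parent must exceed omax. A perfectly useful child with a parent overlap of 0.75 clears that floor in your first calculation and is thrown away in your second. Dropping to 0.1 is no cure, since the ceiling then blocks useful children. Energy and norm conservation reveal neither loss.

Start by adding runs at 0.4 and 0.6 from those same twenty-five starting points. If the three curves agree, report the mid-range result. If they separate, tally successful spawns and sort the failures by test. Editing the code to move floor and ceiling separately will isolate the cause.

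Next, give csthresh particular care, because it can shift your answer much more than omax. Plot the size of the nonadiabatic coupling along a few exploratory trajectories run with a low threshold, then place csthresh at the foot of the peaks. Here, going lower really does bring convergence.

Then check that poptospawn, the population a function needs before it may spawn, is no greater than 0.01. Values beyond about 0.1 can leave butadiene artificially stuck in the excited state. Leave the Gaussian widths at their standard optimized values. You need not fuss over the time step or the regularization and overlap screening thresholds if they are near their defaults.

Finally, tell the examiner that 0.4–0.6 is empirical guidance for this shared threshold, supported by few systems. A stable lifetime can still be inaccurate, so benchmark against exact quantum dynamics where feasible.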